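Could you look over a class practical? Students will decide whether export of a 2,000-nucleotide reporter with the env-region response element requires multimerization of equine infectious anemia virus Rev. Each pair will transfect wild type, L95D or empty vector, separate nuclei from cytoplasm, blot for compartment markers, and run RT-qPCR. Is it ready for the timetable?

Leaky fractionation is the obvious risk with beginners, but your markers will reveal it. What nobody checks is whether the mutant has lost only what you intended. One change often has several victims, and their combined effect is assigned to just one. Antibody mappers meet this when a sugar added to cover one viral surface site also blocks antibodies to its neighbour, making the first seem dominant.

L95D disrupts nuclear localization besides self-association. Every pair would answer "required", although an RNA like yours can tolerate weakened multimerization.

Before scheduling it, substitute L95D carrying a C-terminal SV40 nuclear localization signal, or the milder E109K, which localizes normally unaided. E109K should give students the cleaner contrast. Confirm its location in your cells, and add a reporter extended to about 5,000 nucleotides. Expect near-normal export of the short RNA and a clear deficit for the long one, and have students write a separate conclusion for each.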